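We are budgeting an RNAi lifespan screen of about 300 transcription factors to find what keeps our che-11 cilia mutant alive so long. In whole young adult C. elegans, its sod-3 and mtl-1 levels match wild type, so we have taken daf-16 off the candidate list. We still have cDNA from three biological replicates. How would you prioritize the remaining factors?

Ruling out DAF-16 from sod-3 and mtl-1 is common, but it could remove the very factor you are screening for. Young adult daf-10 cilia mutants leave both uninduced while largely depending on daf-16 for long life. What chiefly marks them is reduced expression of DAF-16-repressed genes.

Put daf-16 first, and settle its role before paying for the screen. Run your remaining cDNA for dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5, averaging their −ΔΔCt values separately from induced targets. A consistent decrease would fit activation. These markers transfer only partly between mutants, so follow a flat result with genome-wide profiling.

Meanwhile, cross che-11 into daf-16 and daf-12 nulls, since DAF-12 also controls several of these genes. On identical bacteria, compare che-11 with wild type and each double with its single null. Attribute a decrease to DAF-16 only if it weakens without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.

Then measure lifespan in those strains. If losing daf-16 removes most of the extension, focus on its partners. If substantial extension remains, screen in the daf-16 null background.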